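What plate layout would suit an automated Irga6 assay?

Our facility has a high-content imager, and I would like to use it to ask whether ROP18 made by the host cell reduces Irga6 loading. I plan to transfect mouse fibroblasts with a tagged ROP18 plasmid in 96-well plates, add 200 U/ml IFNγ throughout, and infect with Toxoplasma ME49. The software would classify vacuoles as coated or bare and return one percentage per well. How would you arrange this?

The usual layout gives every well one strong IFNγ dose and reduces every vacuole to a binary call, and both choices can conceal reduced loading. When CTG parasites deliver transgenic ROP18 into mouse embryonic fibroblasts, the fall in Irga6 is invisible at 200 U/ml. It emerges below about 3 U/ml and peaks at 0.3. The same masking is unproven for transfected ROP18, but you cannot assume the high dose is harmless. Low induction is the place to start.

1. Assign blocks of wells to 0.3, 1, 3 and 200 U/ml. Make 0.3 your primary comparison and give it any spare replicates.
2. Within each block, transfect active ROP18, kinase-dead ROP18-D394A and empty vector. Use one ME49 preparation, and include a transfection marker so that you analyse equivalent cells.
3. Check that the imager can quantify Irga6 on control vacuoles at 0.3 U/ml. Only if it cannot should you promote the next measurable dose to primary.
4. Export background-corrected intensity for each vacuole, with acquisition settings fixed within a block. About 40 vacuoles per condition is workable. Keep the percentage as a second output, remembering that the classifier can still call a vacuole coated after much of its Irga6 has gone.
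5. If you want to see modification directly, reserve wells for antibodies to Irga6 pT102 or pT108, and validate them on Irga6-deficient cells. With parasite-delivered kinase, these reveal phosphorylation even at 200 U/ml. Expect a little pT108 signal in controls.
6. Compare the effect across blocks. A reduction at 0.3 that disappears at 200 would show masking in your assay. A flat result at 200 alone would not tell you that induction was to blame, and a flat result everywhere would apply only to Irga6, ME49 and delivery by transfection.

Run the first plate this way, and judge the construct primarily on vacuole intensity in the 0.3 U/ml block.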